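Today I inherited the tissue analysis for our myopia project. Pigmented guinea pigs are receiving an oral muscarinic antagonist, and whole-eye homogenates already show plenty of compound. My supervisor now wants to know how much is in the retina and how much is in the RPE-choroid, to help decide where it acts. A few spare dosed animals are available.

If this compound binds melanin, pigment stuck to freshly peeled retina could masquerade as retinal exposure. I will draw the fluids before enucleation, then firm the globes in 10% neutral buffered formalin so the retina releases more cleanly.

Ninety minutes at room temperature suits rats and appears to cost pigmented eyes little drug. For guinea pigs, that is only my starting point. I will check separation histologically and calculate 100 × fixed/fresh concentration from paired, unseparated posterior cups, remembering that good overall recovery could still conceal loss from the retina itself.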